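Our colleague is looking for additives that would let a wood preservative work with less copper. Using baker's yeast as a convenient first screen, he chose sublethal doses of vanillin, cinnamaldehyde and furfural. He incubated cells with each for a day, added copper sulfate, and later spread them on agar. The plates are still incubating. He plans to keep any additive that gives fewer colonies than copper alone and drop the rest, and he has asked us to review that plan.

These plates can identify useful pretreatments, but they cannot justify dropping a compound. An aldehyde can increase copper killing on one schedule and reduce it on another. In *Mycobacterium tuberculosis*, methylglyoxal sensitizes when given with copper and protects when given beforehand. Para-hydroxybenzaldehyde sensitizes when given a day ahead and appears to protect when given simultaneously. Moving every additive to simultaneous dosing could therefore just miss a different candidate.

The size of that protection is unknown, and the pattern may not carry over to yeast. He can find out as follows.

1. Wash the yeast, disperse any clumps, and divide one suspension in minimal medium between two arms.
2. In the first arm, add each aldehyde to its own wells 24 hours before copper. Leave the second arm untreated during that day.
3. Add copper to both arms at once, giving the second arm its freshly diluted aldehydes at that moment. Use several copper concentrations, since the partly lethal dose drifts between runs.
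4. Carry untreated, copper-only and aldehyde-only controls in each arm, all with equal time in the medium.
5. After a fixed exposure suited to yeast, plate from undiluted through about 10⁻⁶ so that unexpectedly high survival remains countable.
6. For every arm and copper dose, compute I = log10(combination / aldehyde only) − log10(copper only / untreated). Negative values show sensitization, and positive values show protection. Treat counts below detection as bounds.
7. Confirm that the aldehydes alone leave counts unchanged, that copper alone leaves countable survivors, and that each sign recurs in independent experiments.

He should record the schedule beside every result and drop an additive only if neither arm shows sensitization. A compound that fails as a pretreatment might still work when delivered with copper, which is how a blended preservative would deliver it.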